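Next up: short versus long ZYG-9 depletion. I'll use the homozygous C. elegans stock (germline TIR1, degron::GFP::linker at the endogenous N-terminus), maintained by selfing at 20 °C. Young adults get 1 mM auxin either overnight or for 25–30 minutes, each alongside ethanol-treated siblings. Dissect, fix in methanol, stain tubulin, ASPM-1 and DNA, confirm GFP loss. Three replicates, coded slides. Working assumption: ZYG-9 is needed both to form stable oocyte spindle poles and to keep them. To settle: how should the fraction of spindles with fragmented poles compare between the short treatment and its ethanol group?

I first wonder whether the tag weakens ZYG-9 before any auxin is added, since every copy carries it. To erase the difference, it would have to fragment most control poles already. But ZYG-9 is essential for embryonic viability, and this homozygous stock propagates by selfing, so severe impairment is unlikely. Any mild defect is shared by the ethanol siblings.

Then I consider timing. Germline TIR1 can remove a target within tens of minutes, and GFP loss will confirm that it did. These oocytes aren't arrested, though, and each gonad arm ovulates roughly every 20–25 minutes, so many scored spindles will have assembled while ZYG-9 was falling. That limits how cleanly I can separate formation from maintenance, but failure of either would raise fragmentation. Normal multipolar assembly intermediates add some background, so I'd compare similar stages.

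On the working assumption, I expect a clearly higher fraction of spindles with fragmented poles after short auxin treatment than after ethanol, with split or dispersed ASPM-1 foci against mostly compact bipolar controls. To attribute that increase specifically to maintenance, I'd use metaphase I arrest or watch an already bipolar spindle during depletion.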